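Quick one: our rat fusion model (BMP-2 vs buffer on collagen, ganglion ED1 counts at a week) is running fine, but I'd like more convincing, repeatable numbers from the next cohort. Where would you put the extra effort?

I'd put it into blinded, standardised counting, because deciding which sections to use and what counts as an ED1-positive cell can easily shift the result. ED1 is granular and lysosomal, so one macrophage can look like several. Count only signal associated with a nucleus, ideally with Iba1 to outline the cell, and express it per square millimetre of neuron-rich tissue, excluding fibre tracts and capsule. Percentage positive area is a good alternative where cells are too crowded to separate.

Take the same ganglion levels relative to the implant every time, and sample five or so evenly spaced sections from a random start. Stain all groups together, with a no-primary control and spleen as a positive, and keep imaging settings fixed. Settle the rules on your existing slides, for example in QuPath, and have a second person recount 10 to 20% before you lock them.

Next comes animal number. The rat is your experimental unit, so calculate one value per animal, and expect extra rats to help more than extra sections. Use your current variability and the smallest difference you care about to size the cohort. For 80% power at a two-sided 5% level, you need about nine per group for a difference of 1.5 standard deviations, or 17 for one standard deviation. Show every animal, with the difference and its confidence interval.

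I'd also add a group with identical surgery but no sponge. Buffer-soaked collagen can itself recruit macrophages to nearby ganglia, probably without touching them, so BMP-2 versus buffer shows only what the drug adds. Buffer versus surgery alone gives the soaked sponge's contribution, which may vary by product.

In surgery, randomise within each operating day and code the solutions. Keep sponge size, loading volume, soak time, decortication and distance from the foramen constant, and avoid squeezing the loaded sponge or irrigating afterwards, since both change the delivered dose.

With anything left over, add three or four naive rats as a baseline, though they can't separate the operation from the collagen. ATF3 on adjacent sections is a cheap way to see whether neuronal injury accompanies the inflammation. It won't show that injury explains the macrophages, because surgery alone can raise ATF3 just as much while recruiting fewer of them.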